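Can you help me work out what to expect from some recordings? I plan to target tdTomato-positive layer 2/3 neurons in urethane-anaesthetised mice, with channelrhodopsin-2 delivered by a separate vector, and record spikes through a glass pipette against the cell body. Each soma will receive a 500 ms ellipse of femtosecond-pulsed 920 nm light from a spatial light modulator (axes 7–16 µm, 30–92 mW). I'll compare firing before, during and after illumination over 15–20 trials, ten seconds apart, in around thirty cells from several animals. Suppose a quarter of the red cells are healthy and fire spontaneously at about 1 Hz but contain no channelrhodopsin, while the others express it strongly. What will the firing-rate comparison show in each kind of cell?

Let's imagine we ended up wrongly crediting channelrhodopsin for extra spikes, despite stable baselines and clean recovery. The step those checks would miss is the light exciting cells directly. Water absorbs weakly at 920 nm, so 30–92 mW for half a second should warm the soma by roughly a degree or two at most, and that dissipates between trials. Spreading the beam over an ellipse also keeps peak intensity far below that of a tight focus that could perforate membranes. We would need several millivolts of depolarisation to mimic a strong response, and this exposure is unlikely to supply it.

We could also excite opsin-bearing neighbours that synapse onto our cell. However, we would recruit only a few, and their individual inputs are usually too weak to drive spikes.

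So we expect the strongly expressing cells to fire clearly more during illumination, generally more at higher power density, and then return to baseline. The seven or eight opsin-free cells should stay near 1 Hz before, during and after, giving about half a spike per pulse by chance. Their flat response reflects the missing opsin, since red fluorescence doesn't guarantee that the second vector arrived.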